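Dear colleague,

A large change in a small part becomes a small change in the whole. In cells lining blood vessels, the regulator DLC1 can prevent activation of the signalling protein Rho along the cell's underside. Grind up the cells, and active Rho from elsewhere conceals the inhibition. You have to image that surface to see it.

Likewise, trypanosomes fed carbon-13 acetate seem to make no fatty acids from it, although radioactive tracing shows that they do. The new molecules are probably lost in a large pool, partly scavenged from serum. Both measurements include much material that took no part in the event. Now consider your plan.

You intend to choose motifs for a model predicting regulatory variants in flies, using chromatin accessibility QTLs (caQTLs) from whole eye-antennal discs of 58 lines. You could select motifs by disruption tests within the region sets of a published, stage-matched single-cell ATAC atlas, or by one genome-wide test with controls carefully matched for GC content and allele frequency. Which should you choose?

Variants disrupting one cell type's factor are your membrane signal, or your newly made fat. Unrelated caQTLs and nonfunctional motif matches in other peaks are the surrounding pool. Careful matching leaves that pool in place, so your model would inherit the broad factors and lack many specialised ones. Happily, you need no new microscope or tracer, only a way to sort the variants.

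Go with the atlas, which serves even though its flies aren't yours. Discard any region sets reflecting batch, and keep broadly open regions as their own sets. Within each cell type's set, test caQTLs against non-associated SNPs from those same regions. Restricting both matters, because each cell type's enhancers are rich in certain motifs regardless of genotype. Use Fisher's exact test, correct across all combinations, and give your model these hits together with those from a pooled run.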